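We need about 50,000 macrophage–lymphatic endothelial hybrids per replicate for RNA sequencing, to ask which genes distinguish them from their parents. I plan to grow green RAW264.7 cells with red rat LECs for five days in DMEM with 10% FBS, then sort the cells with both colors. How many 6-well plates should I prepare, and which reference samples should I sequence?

Sortable hybrids accumulate when touching cells are deprived of serum. In 10% FBS they stay so rare that doublets and engulfed material could dominate your libraries, however many plates you prepare.

Plate 50,000 RAW264.7 cells with 125,000 LECs per well in DMEM with 5% FBS. Next morning, rinse three times with calcium- and magnesium-free DPBS. Culture for five days in low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free BSA, without serum or growth supplements. This can raise the double-positive fraction more than tenfold.

Yields may differ with your LEC line, so sort live singlets from one pilot plate. Divide 50,000 by the number recovered and round up to get plates per replicate. Inspect sorted cells for several intact nuclei and both colors throughout the cytoplasm, since macrophages that eat dying LECs enter the same gate.

For references, sequence each parent after identical starvation, checking viability first. Well-fed references would make starvation genes look specific to hybrids. Keep one 10% FBS co-culture as a negative control for sorting.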